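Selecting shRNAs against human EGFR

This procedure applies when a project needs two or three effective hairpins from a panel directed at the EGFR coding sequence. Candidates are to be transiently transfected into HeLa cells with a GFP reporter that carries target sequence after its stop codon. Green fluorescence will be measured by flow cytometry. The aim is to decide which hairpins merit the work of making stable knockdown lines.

1. Build short reporters by default. Divide the targeted regions into 425–650 bp fragments and clone each directly after the GFP stop codon. One large insert is less work, but it may cost you useful hairpins. Most shRNAs against HIV-1 Gag, Pol and Env, assayed transiently in HEK293 cells, read lower on 1.5–3 kb inserts than on short ones, by an average of approximately 15 percentage points. We allow for this with EGFR as a precaution, although human genes may benefit less.

2. If a long reporter already exists, test it before replacing it. Choose three to five moderately active hairpins with adjacent sites, preferably distant from GFP, and clone one 500 bp fragment spanning them. Compare both constructs in parallel over three transfections, using the controls below. A gain exceeding replicate variation justifies splitting the rest. Without one, retain the long reporter and save the cloning.

3. Match each hairpin to the reporter containing its complete site. Add an untargeted red reporter to track transfection, and run empty-vector and non-targeting controls to establish the baseline and reveal nonspecific effects.

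4. Measure at 48 hours, so that all samples are scored alike. Calculate percentage knockdown as 100 × (1 − sample ratio/empty-vector ratio), where each ratio is green divided by red. This corrects for delivery, but it cannot recover knockdown lost to a long insert.

5. Shortlist hairpins exceeding 75% with red fluorescence near the control value. A large change in red suggests effects beyond the intended target. Treat the order as provisional, because higher scores need not mean better ranking.

6. Measure endogenous EGFR knockdown for the shortlist, since reporter and native transcript can disagree. If you retained the long reporter, include weak or erratic hairpins before discarding them. Make stable lines with the two or three that best suppress endogenous EGFR.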